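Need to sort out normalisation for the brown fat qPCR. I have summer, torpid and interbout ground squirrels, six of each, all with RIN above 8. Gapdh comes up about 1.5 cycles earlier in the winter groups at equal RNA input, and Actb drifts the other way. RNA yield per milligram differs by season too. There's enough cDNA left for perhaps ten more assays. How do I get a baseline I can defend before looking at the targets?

I would spend five assays screening new references and normalise to the geometric mean of the best two or three, keeping the other five for targets. Gapdh's shift is nearly threefold and plausibly biological, and averaging it with Actb would only hide two unstable genes.

Try Tbp, Hprt1, Ppia, Rplp0 and Ywhaz, with primers checked against your species. Test efficiency on pooled cDNA, then run all 18 samples on one plate per gene. If Cq values allow, diluting the cDNA two- to fourfold will buy extra assays.

Plot raw Cq by group, looking for means within about half a cycle, then use NormFinder with the groups specified. GeNorm is a useful second check (M below about 0.5), but can favour genes that drift together. Record your choice before running any targets.

The yield difference probably reflects seasonal changes in lipid and cell content, and does not invalidate this approach. Report RNA per milligram separately, since your results describe relative abundance rather than amount per depot.

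If every candidate shifts the same way, suspect RNA quantification, reverse transcription or a changed mRNA fraction. Poly(A) tail length can vary across torpor, which matters if you used oligo(dT) alone. The fallback is fresh cDNA from any remaining RNA, using random primers and an external RNA spike, with expression reported per fluorometrically measured input.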